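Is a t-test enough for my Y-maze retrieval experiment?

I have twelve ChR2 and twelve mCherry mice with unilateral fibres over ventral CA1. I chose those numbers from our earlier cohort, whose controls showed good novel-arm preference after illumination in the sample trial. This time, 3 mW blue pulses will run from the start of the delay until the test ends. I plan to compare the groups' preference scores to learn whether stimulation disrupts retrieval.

A quick comparison could declare retrieval spared when neither group showed any memory. Illumination across the delay and test can bring mCherry mice down to chance, even though sample-trial illumination leaves them performing normally. Your earlier cohort therefore cannot justify twelve per group, and 50–55% is a safer expectation for controls.

Before using your cohort, test other tethered, opsin-free mice with the laser off, on during sampling, or on during delay and test. Use separate groups or counterbalanced sessions weeks apart. This check matters because the warning rests on little evidence, and the likely explanation, visible flashes distracting the mice, is untested. Shielding the ferrule is sensible but guarantees nothing.

Continue only if the third condition is convincingly above 50%. Subtract 50 from its mean and multiply by the fraction you expect to abolish to get D. You need roughly 16 × SD²/D² per group for 80% power at two-sided 5%.

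In the final analysis, test controls against 50% before comparing groups. If both groups sit at chance, report a failed assay that leaves the retrieval question open.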